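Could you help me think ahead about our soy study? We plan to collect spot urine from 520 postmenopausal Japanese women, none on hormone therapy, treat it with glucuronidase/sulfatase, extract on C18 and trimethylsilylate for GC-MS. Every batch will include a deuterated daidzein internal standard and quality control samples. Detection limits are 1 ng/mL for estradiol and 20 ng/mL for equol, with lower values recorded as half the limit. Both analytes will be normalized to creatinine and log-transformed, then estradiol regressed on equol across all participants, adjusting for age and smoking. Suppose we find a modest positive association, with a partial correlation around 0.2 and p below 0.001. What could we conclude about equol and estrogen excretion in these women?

You couldn't conclude from that result alone that equol and estrogen excretion are linked, because your data processing can itself produce a positive correlation.

Substituting half the limit would matter little if few samples needed it. However, roughly half of Japanese women don't produce equol, and postmenopausal urinary estradiol is often around or below 1 ng/mL, so many women will probably fall below both limits. Their values become 0.5/creatinine and 10/creatinine, which after logging lie on a perfect line with a slope of one, reflecting only creatinine. Spot urine creatinine varies roughly tenfold, so this could supply an appreciable part of a correlation of 0.2. Neither the small p value, the internal standard nor adjusting for age and smoking protects against it.

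Count the nondetects, then model unnormalized log estradiol by censored regression, with log creatinine as a covariate and equol entered as detectable or not, plus its level when detectable. An association surviving that would be credible, though not necessarily causal. If most estradiol values are undetectable, you need a more sensitive assay.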